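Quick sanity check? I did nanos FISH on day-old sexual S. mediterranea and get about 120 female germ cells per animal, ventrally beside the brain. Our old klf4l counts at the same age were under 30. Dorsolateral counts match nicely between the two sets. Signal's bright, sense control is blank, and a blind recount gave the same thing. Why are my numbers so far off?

Your counting is probably fine, but I doubt all 120 are germ cells. At one day old, over half the nanos-positive cells beside the brain lack piwi-1, which germ cells express, and are probably somatic. A blank sense control and a blind recount can't establish cell identity, and the matching dorsolateral counts argue against a general staining or staging difference.

Your old counts err the other way, because klf4l marks only about half the female germ cells at this age. Both sets therefore point to roughly 50 per animal. Dorsolateral counts agree because nearly all male germ cells express both markers, with no such background.

Run nanos/piwi-1/klf4l FISH with DAPI on about six day-old animals. Count cells with nanos and piwi-1 around the same nucleus, with or without klf4l. Use single sections, since neoblasts also express piwi-1 and can overlap in projections. Before excluding cells, check that piwi-1 is clear in nearby neoblasts and dorsolateral nanos cells. If klf4l counts come out well above 30, the old stain also missed dim ventral cells.

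The extras may be neurons, but that's unconfirmed, so add a neural marker such as pc2 if you want to know. A nonoverlapping nanos probe will check for cross-hybridization.

Meanwhile, report these as ventral nanos-positive cells and use nanos/piwi-1 double positives for your female germ cell count.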